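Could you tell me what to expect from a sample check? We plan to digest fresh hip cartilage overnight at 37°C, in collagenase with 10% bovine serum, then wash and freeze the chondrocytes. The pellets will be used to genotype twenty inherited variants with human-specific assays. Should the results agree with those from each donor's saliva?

Most people would ask about cattle DNA from the serum, but your assays won't detect it. What catches my eye is the long, warm treatment of living cells just before a measurement, because cells can react to preparation and change the very thing being measured. Even tissue dissociated on ice starts transcribing heat shock genes.

Chondrocytes certainly react, and an overnight digest raises some of their proteins many times over. Anyone wanting protein levels as they were in the joint should first fix the cartilage in 0.1% paraformaldehyde for 2 hours at 4°C, since speed and translation inhibitors leave degradation running.

For that error to arise, though, the readout has to be something that a cell regulates. You are reading inherited DNA sequence, which stays the same however strongly a gene is switched on. Expect cartilage and saliva from the same donor to agree. Digest the tissue unfixed, wash the cells, extract the DNA and genotype it as planned.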